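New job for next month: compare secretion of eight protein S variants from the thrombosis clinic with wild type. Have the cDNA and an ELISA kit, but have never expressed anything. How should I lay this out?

I'd transiently transfect HEK293T cells and measure protein S in both medium and lysate, which separates poor secretion from low production.

- Order the variants now in pcDNA3.1, untagged with the native signal peptide, and sequence them. Check whether the clinic's numbering includes the 41-residue prepro sequence.
- Practise with wild type to establish ELISA dilutions.
- Transfect duplicate 12-well cultures at 70% confluence with 1 µg DNA and a lipid reagent, including wild type and empty vector.
- Next morning, wash and add serum-free medium with 10 µg/mL vitamin K1 for carboxylation. Harvest 48 hours later.
- Report both amounts and the fraction secreted relative to wild type across three independent transfections.

Check that your kit measures total protein S, and confirm low readings by polyclonal western blot, since variants can disrupt epitopes. Production lines such as HEK293T might mask mild folding defects, so confirm normal results in liver-derived cells such as Huh7, adding a tag to distinguish your protein S from theirs.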